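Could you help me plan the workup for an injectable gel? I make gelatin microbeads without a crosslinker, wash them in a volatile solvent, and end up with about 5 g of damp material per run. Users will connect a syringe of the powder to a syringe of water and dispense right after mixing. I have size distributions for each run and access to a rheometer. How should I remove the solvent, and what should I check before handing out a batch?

The natural first move is a day under high vacuum at room temperature, followed by a weight check. That removes solvent, but it can leave a powder that is slow to wet. Your users need bead surfaces to hydrate early enough for the syringe shear to join them, so they would get a softer gel from the same effort. I suggest this plan instead.

1. Dry in air, which is the step that matters most. Keep a shallow layer in a ventilated space at atmospheric pressure for 24 hours, holding 25 °C and roughly 25% relative humidity.
2. Verify that the mass has stopped falling and close the container. Skip any finishing vacuum treatment.
3. Time the uptake of a 20 µL water drop on the powder. Aim for about one second, since a batch can pass on weight and still fail here.
4. Combine 400 mg of beads with 1.6 mL of water through coupled syringes at 25 °C, using 100 back-and-forth cycles at one per second.
5. Without delay, record storage modulus between parallel plates at 1 Hz, 0.5% strain and 25 °C. For beads near 13 µm with no trapped air, a value on the order of 100 Pa is reasonable.
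6. For a lingering drop or a low modulus, run triplicates with and without a 60-minute rest in water ahead of mixing. Recovery after resting identifies delayed hydration. Issue that batch with instructions to soak, and do the same routinely for anything dried under vacuum.

Keep bead diameter, cycle count and trapped air alike across those samples, as each can shift stiffness severalfold or more.

Support for this comes from a single porcine type A gelatin and may not carry over to crosslinked beads. Milder vacuum, freeze-drying, desiccant storage and humid air are open questions, so put them through steps 3 and 6 before adopting them.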